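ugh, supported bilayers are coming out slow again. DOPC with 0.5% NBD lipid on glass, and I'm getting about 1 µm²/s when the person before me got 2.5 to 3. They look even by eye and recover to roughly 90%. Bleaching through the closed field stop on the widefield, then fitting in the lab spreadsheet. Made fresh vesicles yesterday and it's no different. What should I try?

I'd check the bleach radius in the spreadsheet first. Even bilayers with 90% recovery are probably fine, and D scales with radius squared, so a spot 1.6 times wider than the sheet assumes would explain the whole gap. That's just what you'd get using a 40x with a radius entered for a 63x.

Measure the spot in your first post-bleach frame, calibrated with a stage micrometer, and check the frame interval against the timestamps. Then calculate D by hand as 0.22 times radius squared divided by half-time. If you get 2.5 to 3, fix the sheet. Reanalysing one of your predecessor's raw movies the same way makes a good cross-check.

Next I'd suspect a long bleach, which lets the spot spread and makes D read low. Keep it under a tenth of the half-time and start imaging immediately. For a 10 µm radius, you'd expect a half-time near 8 seconds, so bleach for under a second. If the lamp can't manage that, use a bigger spot.

If D is still 1, try the glass. Use a new box of coverslips, clean in hot 2% Hellmanex, rinse thoroughly and plasma treat just before use. Match your predecessor's buffer, especially calcium, and temperature. Only then would I open new lipid, since fresh vesicles don't rule out an oxidised stock.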